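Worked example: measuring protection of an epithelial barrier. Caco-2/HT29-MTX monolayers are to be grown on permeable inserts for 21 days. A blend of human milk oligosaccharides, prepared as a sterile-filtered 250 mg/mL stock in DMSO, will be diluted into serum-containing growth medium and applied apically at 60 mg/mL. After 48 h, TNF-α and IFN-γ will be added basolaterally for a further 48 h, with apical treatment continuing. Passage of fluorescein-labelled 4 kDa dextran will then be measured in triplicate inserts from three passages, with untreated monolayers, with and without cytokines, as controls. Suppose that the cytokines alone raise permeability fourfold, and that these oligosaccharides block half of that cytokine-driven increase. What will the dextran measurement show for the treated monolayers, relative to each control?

Let's start with the arithmetic we would like to use. If untreated monolayers read 1 and cytokines raise that to 4, blocking half the increase gives 2.5. Now imagine that both controls behave perfectly, yet the treated inserts leak badly. We need something that only those inserts received, which leaves the sugars and their solvent.

Could the sugars themselves kill the cells? At 60 mg/mL, with molecular weights of roughly 500 to 1,000, they add around 60 to 120 mOsm/kg. That is several times the oligosaccharide concentration of mature milk and could stress the monolayer over four days. But differentiated intestinal cells tolerate moderate apical hypertonicity fairly well, so we wouldn't expect it alone to destroy the barrier.

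Now we work back to the dilution. Going from 250 to 60 mg/mL means that stock makes up 24% of the apical medium. Even allowing for the volume occupied by dissolved sugar, that is roughly 20% DMSO or more, around 3 M. Prolonged culture usually calls for about 0.5% or less. DMSO will cross into the basolateral chamber, but with typical insert volumes that still leaves roughly 5–6% throughout, and each apical feed adds more. Over 96 hours, we should expect membrane damage, junction failure and extensive cell death, beginning before the cytokines arrive. Neither control contains DMSO, so neither reveals the cause.

We therefore expect treated monolayers to pass far more dextran than untreated ones, and very probably more than the fourfold cytokine control, potentially approaching a cell-free insert. The 2.5-fold result will not appear, and the blend could wrongly look harmful. We should dissolve these water-soluble sugars directly in medium, filter that, and include an osmotically matched control and a blend-only group, checking resistance and viability before adding cytokines. Only with an intact barrier would we expect 2.5 times baseline, or about 63% of the cytokine control.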